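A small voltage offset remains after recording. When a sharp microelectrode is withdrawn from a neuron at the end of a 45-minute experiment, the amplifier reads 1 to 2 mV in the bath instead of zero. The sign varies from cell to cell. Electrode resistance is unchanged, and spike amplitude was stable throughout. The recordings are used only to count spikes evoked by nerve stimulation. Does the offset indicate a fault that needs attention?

No. An offset of 1 to 2 mV after 45 minutes is normal for a sharp electrode. Tip potentials change slightly after contact with cytoplasm, and silver/silver chloride wires drift a little, so either sign is possible. Your stable spike amplitude and unchanged resistance point to healthy recordings, and an offset this small has no bearing on spike counts.

Keep zeroing in the bath before each impalement and noting the reading on withdrawal, in case you later want resting potentials. If offsets start to exceed about 5 mV or the baseline wanders in the bath, rechloride the electrode wire and check the bath ground. Until then, use the data as they are and carry on.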